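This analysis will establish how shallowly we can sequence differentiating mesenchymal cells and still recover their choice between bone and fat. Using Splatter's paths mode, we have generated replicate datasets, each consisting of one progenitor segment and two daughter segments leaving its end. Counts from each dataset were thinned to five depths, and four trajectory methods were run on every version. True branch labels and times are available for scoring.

The standard analysis treats the simulated labels as truth and attributes errors to the methods, which can mislead when trees of growing size are compared. Splatter does not steer new paths away from older ones, so heavily branched trees accumulate close contacts between non-adjacent segments, and these harm methods unequally.

Our design has three segments that all meet at one branchpoint. There are no non-adjacent branches to collide, and each underlying tree stays identical across depths. We will therefore use the standard analysis, with no screening of trees for such contacts.

Branch assignment will be scored by normalized mutual information. Ordering will be scored along the longest true root-to-tip route as (C − D)/(C + D), where C counts cell pairs placed in the correct order and D counts reversed pairs. We will plot both scores against depth, pairing results within each replicate, and interpret a decline as sensitivity to sparse counts. The lowest depth at which the preferred method remains near its plateau will guide our pilot sequencing run.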